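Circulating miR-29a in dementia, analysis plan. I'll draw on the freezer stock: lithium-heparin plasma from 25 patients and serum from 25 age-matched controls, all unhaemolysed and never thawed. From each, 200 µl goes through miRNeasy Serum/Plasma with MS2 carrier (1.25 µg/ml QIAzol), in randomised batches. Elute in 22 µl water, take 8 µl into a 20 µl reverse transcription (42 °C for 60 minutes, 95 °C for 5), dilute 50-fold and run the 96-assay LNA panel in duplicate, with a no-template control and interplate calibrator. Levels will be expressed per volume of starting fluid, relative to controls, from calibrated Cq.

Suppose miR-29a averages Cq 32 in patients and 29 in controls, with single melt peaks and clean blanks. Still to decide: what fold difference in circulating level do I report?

Let's follow one miR-29a molecule from each group. In a control tube, it sits protected by protein or a vesicle while the blood clots and platelets release their contents. In a patient tube, there is no clot, and it is surrounded by heparin at roughly 15 units per ml of blood. We already have different fluids, and that alone can shift microRNA levels, plausibly severalfold.

Next comes QIAzol. Our molecule loses its protein, enters the aqueous phase and binds the column. Could uneven recovery cost three cycles? We would need a consistent eightfold loss in patients, which is unlikely from ordinary variation with carrier and randomised batches.

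But the patient's molecule has company. Heparin is a long, negatively charged polymer, like RNA, and tends to purify with it. We start with roughly 3 to 5 units and put over a third of the eluate into reverse transcription. Even 5% carryover would leave around 0.05 to 0.1 unit there, enough to be inhibitory. For that hour at 42 °C, our molecule competes with heparin for the enzymes and may never be copied. The 50-fold dilution relieves inhibition of the PCR, but cannot restore cDNA that was never made. This could readily cost three cycles or more, in patients only. Whatever is copied still melts as one peak, the blanks stay clean, and the interplate calibrator never meets the heparin.

So we report no fold difference in circulating level. The arithmetic gives eightfold lower in patients, but heparin inhibition is the likeliest main cause, and sample type is completely confounded with diagnosis. We can test this by spiking synthetic RNA into eluates before reverse transcription, with and without heparinase I, expecting the patient Cq values to fall after treatment. Even then we would be comparing plasma with serum, so the disease question needs the same fluid from both groups, either serum or EDTA plasma.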